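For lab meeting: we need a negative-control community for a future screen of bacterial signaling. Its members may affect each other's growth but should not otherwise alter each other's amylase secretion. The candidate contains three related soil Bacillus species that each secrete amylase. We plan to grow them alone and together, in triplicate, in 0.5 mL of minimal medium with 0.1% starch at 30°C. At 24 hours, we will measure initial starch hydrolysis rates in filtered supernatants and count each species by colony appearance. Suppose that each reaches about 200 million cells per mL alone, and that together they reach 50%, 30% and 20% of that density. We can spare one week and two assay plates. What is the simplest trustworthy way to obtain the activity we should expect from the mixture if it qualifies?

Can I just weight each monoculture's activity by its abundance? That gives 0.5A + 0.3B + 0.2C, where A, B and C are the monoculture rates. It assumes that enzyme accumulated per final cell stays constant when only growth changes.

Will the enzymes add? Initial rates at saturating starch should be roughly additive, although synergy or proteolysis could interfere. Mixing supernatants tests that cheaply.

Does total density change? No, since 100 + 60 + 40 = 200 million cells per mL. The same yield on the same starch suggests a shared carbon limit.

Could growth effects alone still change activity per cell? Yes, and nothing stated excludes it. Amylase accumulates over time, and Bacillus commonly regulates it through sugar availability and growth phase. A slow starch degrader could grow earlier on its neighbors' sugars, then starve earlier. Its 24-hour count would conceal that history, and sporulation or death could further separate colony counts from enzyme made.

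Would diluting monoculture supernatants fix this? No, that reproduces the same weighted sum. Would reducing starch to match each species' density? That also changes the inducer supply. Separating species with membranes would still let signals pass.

Which imperfect reference comes closest to what I need? I want each species' output at 24 hours when it has simply grown less. Weighting assumes that answer, whereas limiting starch at least measures it. The difference could matter: if activity levels off with density, a species at a fifth of its usual count might supply nearly its usual activity, and I would mistake that for stimulation. I cannot tell the curve's shape from one density.

I would therefore grow each species alone at 0.01%, 0.02%, 0.03%, 0.05% and 0.1% starch, in triplicate beside the mixture, and harvest everything at 24 hours. That gives 3 × 5 × 3 + 3 = 48 supernatants, which fit on one plate. From plots of activity against counted density, I would read off the three species at 100, 60 and 40 million cells per mL respectively and add those rates without further weighting. If all three curves are flat over that range, this reduces to A + B + C.

The second plate can confirm that blended supernatants add. My confidence is moderate, because starch may affect induction, so a mismatch would not by itself prove signaling.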